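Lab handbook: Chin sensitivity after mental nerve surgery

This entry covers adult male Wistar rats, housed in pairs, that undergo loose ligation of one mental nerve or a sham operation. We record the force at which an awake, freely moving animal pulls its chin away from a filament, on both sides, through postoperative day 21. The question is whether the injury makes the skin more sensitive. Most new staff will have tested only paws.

These readings come from rats busy eating, because idle rats pursue the filament. Feeding thresholds average about 16–32 g, beyond a 15 g paw kit.

1. Train rearing and continuous biscuit eating from your fingers for about 12 days, to expose the chin. Stop feeding at each snatch, which mimics withdrawal.
2. Keep rewards and approved overnight fasts uniform, as motivation may affect responses.
3. Lay out 1.6, 2, 4, 8, 15, 26, 33 and 40 g, so that normal thresholds are bracketed.
4. From 8 g, step down after flinches and otherwise up, for six responses around threshold. Sniffing is curiosity and counts as negative.
5. Report 10^(X + 0.20k) grams, where X is the last log10 force and k is Dixon's value. Flag nonresponders at 40 g, since their threshold is unknown.
6. Compare each side with its three preoperative baselines and with shams. The unoperated side can roughly double, so asymmetry alone does not establish hypersensitivity.

These figures come from one laboratory and the drift is unexplained, so check both in every cohort.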